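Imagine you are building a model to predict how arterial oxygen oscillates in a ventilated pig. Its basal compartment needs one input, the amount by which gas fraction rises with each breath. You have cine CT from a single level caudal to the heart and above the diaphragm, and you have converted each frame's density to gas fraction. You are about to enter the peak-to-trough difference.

That input is probably too low. Breathing in slides denser lung from the hilar side into view, at about 3 HU, or 0.3 percentage points less gas, per millimetre. Four millimetres of movement would thus obscure just over one point of the rise.

Run your model twice, first with the measured, conservative rise, then adding 0.3 points per millimetre of caudal displacement, found by registering volume scans. Treat the second run as provisional, since the correction is unproven and other groups' evidence is mixed. Check your animal's gradient across neighbouring slices while ventilating.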